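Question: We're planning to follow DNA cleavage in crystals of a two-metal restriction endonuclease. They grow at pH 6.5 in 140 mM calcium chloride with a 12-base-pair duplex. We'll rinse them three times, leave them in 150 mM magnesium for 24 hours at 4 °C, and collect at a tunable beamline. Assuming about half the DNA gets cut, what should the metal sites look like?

Best answer: Your sites will be filled with one thing during growth and then asked to take up another. Rinsing clears the surrounding liquid, but whether a bound species leaves is a separate question for every site. Conversion can't answer it, because product records the whole incubation and occupancy records only its last moment.

You could therefore have cut DNA, one convincing magnesium, and a second site that is mostly calcium. Its long bonds might then be mistaken for sodium or for distorted magnesium coordination. DNA polymerase lambda gives grounds for suspicion: its catalytic site can retain some 70-80% calcium after a similar soak, although the adjacent site exchanges fully and much product forms. The evidence is narrow and the cause unknown, so your nuclease might behave differently.

Test a calcium/magnesium mixture at each site before naming either. Begin at 0.7/0.3, limit each site's total to one, keep B-factors near those of the coordinating atoms, and refine cleavage independently. As a cross-check, refine calcium alone. If its occupancy is p and the site is full, the calcium fraction is about (18p − 10)/8, so 0.87 means roughly 70% and 0.56 is compatible with none. Finally, use that beamline to collect at a longer wavelength. Remaining calcium should give an anomalous peak, whereas an exchanged site should be blank in a map that shows the DNA's phosphorus atoms.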